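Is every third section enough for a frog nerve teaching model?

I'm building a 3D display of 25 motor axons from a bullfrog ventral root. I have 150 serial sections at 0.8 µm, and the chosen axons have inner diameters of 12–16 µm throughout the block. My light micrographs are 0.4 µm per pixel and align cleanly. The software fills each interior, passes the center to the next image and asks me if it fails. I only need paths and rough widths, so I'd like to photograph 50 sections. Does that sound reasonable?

Yes, go ahead with every third section.

Skipping backfires when many axons are under about 4 µm inside. Their interiors span so few pixels that slight wandering or misalignment makes the seed miss, and the added failures outnumber the steps saved. Yours are 12–16 µm wide, or 30–40 pixels. A central seed has about 6 µm or more of room around it, so the small displacements that lose a thin axon should leave it well inside yours.

The ordinary workflow will do.

1. Keep the inner diameters with your list of chosen axons. If the software reports areas, convert them with d = 2√(area/π). Thin fibers elsewhere in the root don't matter, since you aren't following them.
2. Photograph every third section at your present magnification, which comfortably exceeds ten pixels across an axon. Stay in grayscale, as binarizing can open the sheath and let a fill spill out.
3. Align the images and enter 2.4 µm as the slice spacing, so the model has the right length.
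4. Use the beginning of the series as a routine setup check, since tolerance varies between programs and isn't well documented for large axons. Take the few intervening pictures there, run the same axons at full, half and one-third sampling, and compare total stops. You can estimate corrections for the job as 25 × 50 × the stops per axon per image at 2.4 µm.
5. Seed each axon near its center and propagate through the 50 images, fixing any stops as they come.
6. Before rendering, scroll through each trace. Look for hops to a neighbor, sudden area changes as a percentage of that axon's mean, and fills sitting in a pale gap between sheaths.

Then export the centerlines and widths and build your display.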